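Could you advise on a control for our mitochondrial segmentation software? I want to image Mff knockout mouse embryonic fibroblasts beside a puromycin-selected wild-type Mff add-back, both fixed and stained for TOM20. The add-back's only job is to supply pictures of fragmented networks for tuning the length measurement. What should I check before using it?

Image both lines under identical settings, and confirm by eye, with the labels hidden, that the add-back has clearly shorter, more separate mitochondria. Stable wild-type Mff can fail to restore antiviral cytokines in these cells through heavy S146 phosphorylation, so a line intended for interferon work needs a poly(I:C) response test. Yours only has to supply fragmented mitochondria, which microscopy verifies directly. If the difference holds across several fields and independent cultures, accept the line and start tuning the software.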